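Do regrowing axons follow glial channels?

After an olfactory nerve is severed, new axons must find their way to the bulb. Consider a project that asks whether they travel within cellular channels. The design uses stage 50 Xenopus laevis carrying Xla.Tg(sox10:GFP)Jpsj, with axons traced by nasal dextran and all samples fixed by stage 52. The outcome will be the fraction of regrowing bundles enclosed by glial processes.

Define the channels with a vimentin stain. In both intact and transected nerves at these stages, the reporter labels only a few round cells, chiefly near the surface. A bundle scored against GFP can therefore appear bare even when it is wrapped. Vimentin shows the fusiform cells, roughly 300 per nerve, that surround bundles at all depths.

Reslice each stack perpendicular to the nerve. At regular intervals, divide the number of dextran-labeled bundles surrounded by stained processes by the total number of labeled bundles. Omit the bulb, where radial glia also stain. If the wrapping cells are ensheathing glia, as their form, location and numbers make likely, this fraction measures glial enclosure. Fixed images alone cannot show whether channel or axon arrived first.

Since labeling differs among laboratories, begin by staining three or four traced nerves with both mouse anti-vimentin and a non-mouse anti-GFP, together with a GFP-positive control tissue. Score enclosure from vimentin unless that trial shows GFP in most wrapping cells.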